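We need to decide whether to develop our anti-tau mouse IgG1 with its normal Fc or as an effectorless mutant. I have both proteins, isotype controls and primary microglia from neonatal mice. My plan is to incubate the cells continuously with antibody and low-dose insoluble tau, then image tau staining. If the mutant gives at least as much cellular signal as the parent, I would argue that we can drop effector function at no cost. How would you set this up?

The usual approach treats more cellular tau as better uptake, but staining shows only what has entered minus what has been lost. In your system, active IgG1 antibodies bring staining down to about one-third to two-thirds of control. Losing Fcγ receptor engagement can go beyond erasing that effect and push staining to around twice the level without anti-tau antibody. Your rule could thus favour the mutant precisely because it has lost the parent's activity.

1. Test the parent, the mutant and matched isotype controls together in each cell preparation.
2. Premix about 6 ng/ml tau with 10 µg/ml antibody in serum-free medium for 30–45 minutes at 37°C.
3. Apply the complexes to cells with and without receptor blockade. For blockade, give about 3 µg/ml anti-CD16/CD32 1.5 hours in advance and include it again with the complexes.
4. At your normal endpoint, wash, fix and permeabilise. Stain with a non-mouse antibody against a distant tau epitope and measure spot area per viable cell.
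5. Examine the parent's blocked and unblocked wells before comparing formats. Receptor dependence and the doubling are established for just one antibody, so this is your check on your own. If blockade brightens the cells, a bright mutant cannot be counted as an improvement.
6. Calculate 1 − (format signal/isotype signal) within each preparation. A format at half of control would score +0.5, and one at twice control would score −1.

Present these values as net lowering of cellular tau staining. They should not be called degradation, because reduced entry would also earn a positive score.

If the parent lowers staining and both blockade and the mutation remove that lowering, conclude that dropping effector function costs activity in this assay, and count the result in favour of the Fc-competent format.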